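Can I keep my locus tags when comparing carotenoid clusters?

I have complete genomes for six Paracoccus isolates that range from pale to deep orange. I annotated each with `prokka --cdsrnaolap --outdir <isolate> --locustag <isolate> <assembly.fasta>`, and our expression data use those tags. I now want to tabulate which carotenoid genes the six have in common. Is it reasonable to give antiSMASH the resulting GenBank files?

Best answer: Yes, use those files. Prokka input can mislead when its default filter has discarded coding sequences overlapping predicted RNAs, and that is when you would start again from unannotated DNA. Your command includes `--cdsrnaolap`, which keeps those sequences, so none of your six genomes lost genes that way.

Run `antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir <results> <isolate.gbk>` on each. Match the genes by protein similarity and order, with the usual tblastn check on absences. Your tags will carry through and link directly to the expression data.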